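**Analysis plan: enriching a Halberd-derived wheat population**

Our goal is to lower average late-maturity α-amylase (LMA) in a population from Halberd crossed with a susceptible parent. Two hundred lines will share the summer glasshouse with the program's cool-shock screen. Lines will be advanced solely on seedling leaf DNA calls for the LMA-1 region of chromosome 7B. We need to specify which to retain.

Halberd can produce LMA after a summer cool shock, which matters when its grain readings set an ELISA cutoff. That behavior is established at one glasshouse site. Because laboratories report differing outcomes, anyone setting such a cutoff should check shocked against unshocked controls in that run.

Our decision uses only leaf genotypes, which temperature treatment cannot alter, and involves no enzyme cutoff. The allele also remains worth selecting, since lines with resistant 7B alleles have the lowest mean LMA even when shocked in summer. We will therefore use ordinary marker selection.

We will first confirm that the marker distinguishes the parents, then include both parents and a no-template control on each plate. Each line will be scored as homozygous for the Halberd allele, heterozygous or homozygous for the other allele. Missing or ambiguous calls will be repeated. We will report the count in each class, hold heterozygotes in reserve for selfing and advance the lines homozygous for the Halberd allele.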